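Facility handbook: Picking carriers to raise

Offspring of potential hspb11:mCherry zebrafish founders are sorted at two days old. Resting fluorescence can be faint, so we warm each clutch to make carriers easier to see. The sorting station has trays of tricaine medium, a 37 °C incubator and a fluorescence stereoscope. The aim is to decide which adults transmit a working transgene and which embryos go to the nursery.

Warming clutches in the sorting trays could make you reject good founders, because tricaine blocks the muscle activity that apparently drives this reporter.

1. Heat embryos for one hour at 37 °C in drug-free medium, so they can twitch.
2. Wait 4–5 hours for fluorescence to develop, and anesthetize only when sorting.
3. Once carriers are available, compare heated and unheated groups, each with and without tricaine, since evidence from one line may not transfer. A heated-to-unheated brightness ratio above one only without tricaine confirms that your line needs this precaution.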